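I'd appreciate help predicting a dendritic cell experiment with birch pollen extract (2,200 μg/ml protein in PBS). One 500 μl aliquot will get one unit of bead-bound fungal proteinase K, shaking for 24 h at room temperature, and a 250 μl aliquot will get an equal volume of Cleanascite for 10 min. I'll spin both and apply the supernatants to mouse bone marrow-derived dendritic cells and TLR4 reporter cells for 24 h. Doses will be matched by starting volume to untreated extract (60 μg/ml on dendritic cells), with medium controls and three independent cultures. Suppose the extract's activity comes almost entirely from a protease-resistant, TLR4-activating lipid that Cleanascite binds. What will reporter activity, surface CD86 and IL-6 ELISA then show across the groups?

I'll follow the lipid through each treatment. Proteinase K should leave it intact in the supernatant, even if it digests proteins that carry it. Cleanascite should take it into the pellet. The untreated extract is diluted about 37-fold to reach 60 μg/ml, and matching by starting volume means adding roughly twice as much Cleanascite supernatant, so simple dilution won't masquerade as depletion.

Could the reagents bring in their own stimulants, such as endotoxin or fungal glucan? These would have to stay in the supernatant and, after a roughly 18- to 37-fold dilution, rival an active pollen extract. That would take appreciable contamination, which nothing here suggests. A little in the protease arm would add to an already positive response, and Cleanascite would have to supply enough to replace the activity it removed. PBS taken through each treatment would check this, but I don't expect it to alter the pattern.

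I also consider protease carryover, since active proteinase K could damage surface CD86, IL-6 or the reporter readout. Here the enzyme is immobilised and spun out, and any leached trace is diluted into medium that presumably contains abundant serum protein. Substantial bead transfer would be needed to erase the response, which careful pipetting should avoid.

I therefore expect untreated extract to raise TLR4 reporter activity, CD86 and IL-6 clearly above medium, and proteinase K-treated extract to give about the same responses. Cleanascite-treated extract should bring all three down to or near medium levels, with any remainder reflecting incomplete lipid capture or minor non-lipid activity. CD86 will probably show the smallest fold change, because cultured dendritic cells already express some at baseline.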